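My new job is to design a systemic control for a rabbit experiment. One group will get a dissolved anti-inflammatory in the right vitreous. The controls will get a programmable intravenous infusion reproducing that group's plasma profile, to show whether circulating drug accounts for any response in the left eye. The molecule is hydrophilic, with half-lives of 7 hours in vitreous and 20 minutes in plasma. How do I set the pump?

The pump has to imitate an inflow, and all I know is an outflow somewhere upstream. Those match only if nothing is stored between them. Storage would turn an immediate, declining input into one that builds slowly and lasts longer.

If I copy vitreal loss, my controls will peak before 2 hours. The injected rabbits might peak at 10–24 hours and only half as high, probably because of an intermediate stage with a half-life approaching the vitreal one. I could then attribute a difference between groups to the route when I had merely mismatched their exposure. Not all labs find late peaks, so I can't assume one either.

I'll simulate both immediate and delayed entry, varying the transit rate threefold either side of the vitreal rate. Then I'll check with an intravitreal pilot, sampling at 0.5, 1, 2, 4, 7, 10, 14, 21, 28 and 42 hours. With vitreal and systemic rates locked, I'll fit the transit rate to that profile. If it is far faster than vitreal loss, the pump can follow the simple exponential. Otherwise, I'll program it to deliver the transit compartment's outflow.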